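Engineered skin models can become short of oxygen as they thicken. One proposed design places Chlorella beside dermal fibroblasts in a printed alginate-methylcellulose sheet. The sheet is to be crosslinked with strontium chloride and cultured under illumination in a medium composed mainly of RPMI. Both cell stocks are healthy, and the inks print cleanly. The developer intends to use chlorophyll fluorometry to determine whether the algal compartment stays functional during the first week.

The design should include a five-minute soak in algal medium between crosslinking and culture. Without one, printed Scenedesmus passing from strontium into RPMI-based medium can die gradually despite a normal initial appearance. Whether Chlorella shares this response is not established. Testing direct transfer alone, however, risks rejecting a suitable alga because of its handling, so both routes should be run together.

1. Make TRIS-phosphate (TP) medium in which 0.75 g/L sodium nitrate takes the place of ammonium chloride, an ingredient harmful to mammalian cells.
2. Combine RPMI and TP at 3:1, bringing serum, supplements and algal trace elements to their undiluted levels. Omit penicillin/streptomycin and add 100 µg/mL ampicillin.
3. Deposit the two inks near each other with as little contact as possible.
4. Apply 70 mM SrCl₂ for ten minutes, then withdraw it.
5. **Without delay, immerse the entire sheet in TP and hold it there for five minutes.** A rinse of seconds is a poor substitute, and a buffer wash cannot be presumed equivalent because the mechanism is unexplained. Phosphate precipitation is no reason to omit this step, as TP is lower in phosphate than RPMI.
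6. Move the sheet into the combined medium at 37 °C and 5% CO₂, having confirmed that the strain tolerates this temperature. Supply red light of 590–660 nm at roughly 100 µmol photons/m²/s, since uninterrupted white light can injure mammalian cells.

Prepare a second set of sheets that skips step 5, and a third containing only algae and held in TP throughout. After one, four and seven days, assess colour and determine Y(II) = (Fm′ − F)/Fm′. Here F is the steady fluorescence of the illuminated sample, and Fm′ is the peak reached in a saturating pulse.

If soaked sheets approach the TP reference while unsoaked sheets decline, adopt the soak routinely. Allow four to seven days for this, and consult dissolved oxygen before judging an early low value. Stain the fibroblasts for viability under both treatments, because reported tolerance of the soak concerns beta cells and islets. Repeat the validation after any change of crosslinker or a switch to unblended RPMI.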